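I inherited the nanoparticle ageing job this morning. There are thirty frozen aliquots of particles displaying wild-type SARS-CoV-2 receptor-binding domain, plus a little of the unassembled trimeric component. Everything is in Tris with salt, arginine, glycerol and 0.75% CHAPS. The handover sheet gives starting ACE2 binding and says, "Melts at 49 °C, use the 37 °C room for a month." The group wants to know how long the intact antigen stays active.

Which buffer does that 49 °C belong to? It is the value without detergent. With this much CHAPS, I should expect the domain on its trimer to be half melted at about 37 °C, perhaps because detergent binds the hydrophobic surfaces that unfolding exposes. The warm room would answer the wrong question, so I'll pencil in 25 °C.

I can't be certain CHAPS explains all twelve degrees, and other proteins respond differently, sometimes by becoming more stable. The spare trimer lets me check. I'll follow its tryptophan emission between 20 and 95 °C, with and without detergent, and plot barycentric mean wavelength. I need the point where the formulated sample leaves baseline and the steepest part of its first transition. My setting must be below the former and 10–12 °C below the latter.

Then I'll pull particles on days 0, 1, 3 and 7, and weekly afterwards, reading binding against −70 °C stock. A quick decline would make me suspect the temperature. Steady binding won't replace the melt, though, since the domain might refold while the tubes cool.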